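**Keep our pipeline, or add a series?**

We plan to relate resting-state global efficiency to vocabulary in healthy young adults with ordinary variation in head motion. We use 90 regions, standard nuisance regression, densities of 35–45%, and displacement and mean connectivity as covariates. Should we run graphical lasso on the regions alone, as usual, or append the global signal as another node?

**Best answer**

Both options rely on a penalised network fit to cope with a shared artefact, and that can disappoint. Between about 5% and 25% density, graphical lasso metrics follow head motion. Appending the global signal doesn't change this, possibly because its edges are penalised away, and it takes regression before fitting to reduce it.

That trouble belongs to sparse graphs, though, and your lowest density is 35%. Above roughly 25%, graphical lasso alone shows few motion effects. The evidence is limited, but it concerns young adults like yours, and it offers no reason to expect a gain from another node.

Keep the regions-only pipeline. Tune each person's penalty to your chosen densities, compute efficiency, and fit the vocabulary model with the covariates you listed.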